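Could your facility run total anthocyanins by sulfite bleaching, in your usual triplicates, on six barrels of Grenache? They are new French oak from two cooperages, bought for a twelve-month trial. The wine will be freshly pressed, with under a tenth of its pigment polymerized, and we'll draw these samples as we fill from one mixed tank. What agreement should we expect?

Using two cooperages won't matter, since the wood will have had no time to act. The assay does report a difference between readings, and differences become erratic when one term nearly cancels the other. That is probably why year-old barrels, with half their pigment polymerized, can give coefficients of variation of 30–50%, calling for dozens of barrels or a pilot of another assay.

Such magnification needs a large sulfite-resistant term, however, and yours will be small. Most of the acid reading will survive the subtraction, and all six samples are effectively the same wine. Expect agreement within ordinary assay repeatability. Send one sample per barrel, and we'll run the standard triplicates and report their mean as your starting value.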